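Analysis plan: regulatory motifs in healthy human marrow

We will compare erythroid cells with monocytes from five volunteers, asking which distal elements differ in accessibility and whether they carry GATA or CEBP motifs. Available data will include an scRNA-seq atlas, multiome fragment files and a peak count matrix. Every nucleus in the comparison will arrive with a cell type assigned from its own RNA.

We will use the peak matrix. Gene activity is preferable when marrow ATAC cells must receive RNA labels through a multiome bridge, where peaks cause more errors in broad cell types. Our nuclei will already be labelled from their own transcripts, so no such transfer takes place. Pooling by gene would also discard the individual elements we want to study.

We will therefore sum peak counts by donor and cell type, test differential accessibility with donor as a blocking factor, and test the differing distal peaks for motif enrichment against matched background peaks.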